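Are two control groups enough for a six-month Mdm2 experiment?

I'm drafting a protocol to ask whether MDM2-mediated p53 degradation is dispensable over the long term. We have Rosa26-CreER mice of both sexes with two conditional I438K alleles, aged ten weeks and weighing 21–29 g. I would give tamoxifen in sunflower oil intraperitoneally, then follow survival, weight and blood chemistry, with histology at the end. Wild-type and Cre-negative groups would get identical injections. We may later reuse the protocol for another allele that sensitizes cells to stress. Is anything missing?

The change that matters most is the route. In these adults, intraperitoneal tamoxifen in sunflower oil brings on diarrhea, gut damage and weight loss to humane endpoints. Both control groups would look fine, but neither carries the induced mutation, so neither can separate a lethal genotype from a lethal combination of genotype and procedure.

1. Dose every group subcutaneously. As your mice are above 20 g, use 3 mg of tamoxifen on day 1 and 2 mg on each of days 2, 3 and 4. The allele recombines efficiently and p53 accumulates, yet weight and gut histology remain essentially normal.

2. Follow weights and record recombination in tissue from a few mutants soon after induction, so that you have a starting value.

3. Put lipase and liver enzymes on your blood panel. Mutants can look well for months while their plasma lipase stays high, which signals pancreatic damage. Expect a small, short-lived increase in liver enzymes too. Survival does not mean there is no phenotype.

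4. Watch the males for hernias. Some reach humane endpoints from these at around two months, whatever their genotype, so don't attribute those losses to I438K.

5. Measure recombination again at six months. Unswitched cells may repopulate tissues, and you need to know that the tissues are still mutant before calling the lost function dispensable.

6. Assess your second allele separately, since this route effect is known for just one allele, driver and schedule. If that line tolerates intraperitoneal dosing, keep it. If it sickens around induction, split a few mutant littermates between the two routes at the same doses. Weigh them every day, and examine gut histology and recombination of the target allele on one shared day, within humane endpoints. With recombination alike, damage in only the intraperitoneal animals points to the route.

Keep both control groups, and submit the I438K protocol with subcutaneous induction.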